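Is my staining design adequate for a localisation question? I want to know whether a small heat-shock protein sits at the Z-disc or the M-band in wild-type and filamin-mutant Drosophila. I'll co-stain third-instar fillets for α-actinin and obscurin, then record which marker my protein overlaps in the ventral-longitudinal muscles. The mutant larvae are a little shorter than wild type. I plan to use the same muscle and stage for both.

Yes, that design answers your question.

The shorter mutants would deserve attention if you wanted to compare distances, such as the spacing from one Z-disc to the next. Sarcomere length tracks larval size in these muscles, and very likely does so among third instars, so a size difference could be mistaken for a direct effect of the mutation. Labs don't all find the same relationship. For that sort of experiment you would check it by plotting sarcomere length against fibre length in your own controls, then match or adjust if it mattered.

You, though, are recording which of two markers your protein overlaps, and both markers lie in the very sarcomere you are scoring. A Z-disc protein coincides with α-actinin whether that sarcomere is long or short. Selecting fibres by length would only throw away usable animals.

Relax the fillets so that the bands are easy to resolve, include single-stain controls for bleed-through, and score the images blind. Then go ahead with the same muscle and stage, keeping larvae of every size.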